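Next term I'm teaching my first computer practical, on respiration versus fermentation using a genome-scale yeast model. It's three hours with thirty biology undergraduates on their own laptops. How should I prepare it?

Build the session around one prewritten COBRApy notebook in Google Colab, so you aren't installing software on thirty laptops. A university JupyterHub is better if Google accounts are a problem.

1. Fix the versions of COBRApy and yeast-GEM, and have the first cell fetch both. The free GLPK solver is sufficient.
2. Spend 30 minutes introducing flux balance analysis and loading the model. Explain that uptake fluxes are negative, which regularly confuses beginners.
3. Allow 35 minutes for aerobic growth, with glucose uptake at 10 mmol per gram per hour. Have pairs predict each result, then edit just one number.
4. After a 15-minute break, give them 50 minutes to reduce oxygen stepwise and plot growth and ethanol. Supply a tested anaerobic setup, since the default model won't grow without oxygen unless sterol, fatty acid and cofactor requirements are handled.
5. Use 30 minutes to compare predictions with real data. Yeast ferments at high glucose even in air, which the basic model misses, making the Crabtree effect a good closing discussion.

That leaves 20 minutes for delays. Offer respiratory gene knockouts to fast finishers, but avoid slow genome-wide scans.

Run the oxygen series yourself first. If growth is too high only at low oxygen, try setting the bounds of r_1117 to (0, 0). This unsupported mitochondrial aspartate transport reaction allows a loop that inflates growth in Yeast 7, though your release may not share the fault.

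Two weeks ahead, have a nonprogrammer try the notebook on the classroom Wi-Fi, and recruit one or two helpers. Reset bounds in every exercise, because students will run cells out of order, and bring a completed PDF in case the network fails.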